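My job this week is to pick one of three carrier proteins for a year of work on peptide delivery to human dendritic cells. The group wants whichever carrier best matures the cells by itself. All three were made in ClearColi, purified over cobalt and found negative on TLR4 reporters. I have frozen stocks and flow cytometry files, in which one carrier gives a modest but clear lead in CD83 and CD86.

A quick ranking could commit us to the dirtiest preparation. TLR4 reporters overlook other bacterial stimulants, probably lipoproteins, that raise these same markers. I need new data after polymyxin B cleanup, which helps even with ClearColi material.

I'll dialyze each carrier into phosphate-buffered 150 mM NaCl, pH 7.4, set it to 1 mg/ml and keep some untreated. Each milligram gets 200 µl of resin, washed twice with endotoxin-free PBS, and 8 hours of mixing at room temperature. The recipe is lightly tested, so I'll pilot it for stability and recovery. After removing the beads and sterile-filtering, I'll measure concentration again.

Next come matched titrations of both versions on THP-1 NF-κB reporters carrying extra TLR4, MD2 and CD14. A line low in CD14 could falsely reassure me despite an excellent lipopeptide response. I want buffer-like readings at our dose, and will try fresh resin otherwise.

Only then will I repeat the ranking, beside an identically processed empty-vector preparation. If no carrier exceeds that control, I can't name a winner.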